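A hurried reader of a native activity gel may credit a feeble enzyme variant with healthy activity. Human SOD1 fused to the fluorescent tag EGFP migrates so near the SOD1 of its mouse host cells that the host's contribution gets counted as the fusion's.

Blots of edited malaria parasites can mislead too. When the editing enzyme Cas9 shares the target's tag, a probable Cas9 fragment can run at the target's size and persist after knockout. Either way, one location collects signal from two sources.

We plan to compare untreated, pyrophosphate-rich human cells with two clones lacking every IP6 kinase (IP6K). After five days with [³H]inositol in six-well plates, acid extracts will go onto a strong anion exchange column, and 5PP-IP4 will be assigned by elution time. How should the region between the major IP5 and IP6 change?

The elution window corresponds to the band, and tritium to the shared tag. Any labelled companion will inflate 5PP-IP4 and make the clones look leaky. The gels cannot tell us its size, however. Evidence limited to one line indicates that most of this peak depends on IP6Ks, even in untreated cells. Expect a steep drop, leaving an unidentified remnant that apparently co-elutes. Expect also a rise in a distinct, earlier peak, I(2,3,4,5,6)P5 or its enantiomer.

Place both peaks with standards and integrate them separately, or the gain will obscure the loss. Confirm that IP7 and IP8 are undetectable. From at least three experiments, calculate the lipid-normalised knockout-to-parent ratio R, and report 1 − R as the IP6K-dependent share, assuming an unchanged contaminant.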